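Dear student,

A neuroscientist would naturally assume that laser light which leaves control mice unmoved can be ignored. Yet under the dopamine blocker raclopride, that light can increase their movement, possibly by rousing drowsy animals. Testing it only in undrugged mice hides the effect.

A cell biologist might similarly dismiss the choice of membrane beneath colon cells, since the standard one serves well in air. With oxygen removed and bacteria added, however, sheets fail on it and survive on collagen over large pores. The mechanisms differ, but each factor counts only when another condition is met.

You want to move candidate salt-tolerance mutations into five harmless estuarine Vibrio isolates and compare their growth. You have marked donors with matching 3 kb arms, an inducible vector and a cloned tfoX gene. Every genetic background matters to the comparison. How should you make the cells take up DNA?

The tempting answer, tfoX alone, again tries one factor without securing its accompaniment. As the light needs the drug, TfoX needs a second regulator, QstR, whose supply probably differs among strains. You could lose usable backgrounds by calling them intractable.

Here you can supply the second condition genetically. Build an inducible tfoX-qstR operon and test it beside tfoX and empty vector in all five, with 300 ng of donor each. Keep it wherever transformants per viable cell rise. Weak transformers may gain greatly, although the limited evidence shows no clear benefit for strong ones or those yielding nothing. Leave nuclease deletion until you have that answer.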